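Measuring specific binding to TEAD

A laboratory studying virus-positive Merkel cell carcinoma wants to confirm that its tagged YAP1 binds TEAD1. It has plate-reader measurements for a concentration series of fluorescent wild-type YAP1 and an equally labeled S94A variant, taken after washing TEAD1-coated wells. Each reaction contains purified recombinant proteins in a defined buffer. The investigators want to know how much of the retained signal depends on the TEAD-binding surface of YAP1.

The customary analysis uses S94A as the background, and its weakness is that the mutant may have effects of its own. That matters when T antigen expression is measured in living Merkel cell carcinoma cells. There, the mutant can raise expression while wild-type lowers it, and each must be compared with a neutral induced control such as GFP.

These wells, however, contain only purified proteins and buffer. There is no gene expression for the mutant to alter, and the signal simply reports how much labeled protein remains. S94A is therefore a suitable reference, and the customary analysis applies.

At each concentration, subtract the mean S94A fluorescence from the mean wild-type fluorescence. Plot that difference against concentration, with uncertainty estimated from independent assays. As in any binding experiment, confirm that the protein inputs match and that the readings lie within the detector's linear range. The difference measures the binding lost through the S94A substitution, which is the quantity the investigators asked for.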